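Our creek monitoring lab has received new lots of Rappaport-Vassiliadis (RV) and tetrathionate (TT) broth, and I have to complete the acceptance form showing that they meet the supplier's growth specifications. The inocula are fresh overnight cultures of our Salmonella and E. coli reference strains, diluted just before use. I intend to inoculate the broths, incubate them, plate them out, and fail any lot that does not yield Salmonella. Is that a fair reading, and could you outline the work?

Yes, the ordinary acceptance test suits this job.

An empty broth plate is harder to interpret when the sample is creek water. Salmonella from the field can grow during pre-enrichment and still fail in both RV and TT, possibly through stress, so those samples need a direct streak of the pre-enrichment on XLT-4 before anyone scores them negative. Your inocula are fresh reference cultures. You know that healthy cells went in, and a sound broth should grow them, so there is no hidden positive for a bypass route to rescue.

Work at BSL-2 as follows.

1. Check each lot's appearance, expiry date and pH against its certificate, and add any supplements as directed.
2. Dilute the Salmonella culture to the low inoculum the supplier specifies, commonly no more than 100 colony-forming units per tube. Prepare E. coli at its specified, heavier level.
3. Count both suspensions on nonselective agar to verify the doses.
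4. Inoculate separate tubes of each new lot with each strain. Set up the same tubes with your current accepted lots, and leave one tube of every lot uninoculated.
5. Incubate for the time and at the temperature on the certificate.
6. Subculture onto the agars it names. Use nonselective agar for E. coli, so that any inhibition you see belongs to the broth.
7. Accept a lot if Salmonella grows as specified, E. coli is suppressed as specified, and the uninoculated tube yields nothing.

If a new lot gives no Salmonella while the dose was correct and the current lot performs, fail it, after any repeat your quality system requires. If old and new lots both fail, check the inoculum, incubator and agar, and run the test again.

Enter the lot numbers, strains, counts and incubation conditions on the form, and sign off the passing lots as meeting the growth specification for reference strains.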